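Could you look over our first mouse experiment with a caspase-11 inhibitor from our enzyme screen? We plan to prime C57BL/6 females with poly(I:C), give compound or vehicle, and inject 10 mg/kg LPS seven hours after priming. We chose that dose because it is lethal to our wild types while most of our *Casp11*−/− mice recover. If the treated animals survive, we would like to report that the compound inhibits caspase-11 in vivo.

A rescue at 10 mg/kg could credit caspase-11 inhibition to a compound that merely blocks TLR4, because death can still require TLR4 after poly(I:C) priming. First pilot LPS around 25 mg/kg in PBS, a threshold known from only one colony. Take the lowest dose that reliably brings primed *Tlr4*−/− mice to humane endpoints, watching beyond 48 hours, and confirm that *Casp11*−/− mice keep an advantage. Expect only about a quarter of those to survive, and do not lower the dose to save more. Then test whether your compound protects *Tlr4*−/− mice too.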